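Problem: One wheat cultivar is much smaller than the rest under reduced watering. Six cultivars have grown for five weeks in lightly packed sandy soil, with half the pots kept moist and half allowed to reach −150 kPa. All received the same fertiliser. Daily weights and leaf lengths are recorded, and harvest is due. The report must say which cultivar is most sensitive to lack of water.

The usual approach is to name the cultivar with the largest proportional growth loss, but that overlooks the hardening of soil as it dries. Moderate drying can roughly triple resistance in loose loamy sand, to about 1 MPa. Even in fully watered wheat, expect 0.75 MPa to remove a quarter to a half of the tillers and shorten leaves. Your ranking may mainly reflect root impedance.

1. Measure resistance in both treatments with a 2 mm, 30° cone penetrometer. Calibrate resistance and matric potential against water content, then convert daily weights into histories of both stresses. Bigger plants dry their pots earlier.

2. At harvest, compare root diameters at equal nitrate supply, because nitrate also raises mean diameter. Thickening of a tenth to a fifth points to impedance. Water stress alone usually thins roots or leaves them unchanged.

3. Fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density. Then add watering treatment. If size explains most variation and treatment adds little, water supply was probably secondary. This is only supporting evidence, since treatment also affects size.

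4. Apply impedance without drying, which is the most direct check. Grow the same cultivars in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Load a 14 cm disc with about 17 kg, using foam dummies for controls, to give roughly 0.75 against 0.2 MPa.

5. Compare stressed-to-control ratios and rankings across systems, since absolute biomass may differ greatly. Matching responses support impedance.

Without these checks, report sensitivity to moderate soil drying, possibly through hardening, and state that sensitivity to water shortage is unproven. Support for matching rankings is narrow, covering leaf length in young wheat. Water shortage may dominate with severe drying, sparse roots or media that barely harden.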